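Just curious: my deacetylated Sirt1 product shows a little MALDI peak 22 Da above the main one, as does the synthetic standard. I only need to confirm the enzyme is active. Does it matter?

No, it doesn't matter. A peak 22 Da higher is almost certainly the sodium adduct, where the peptide carries a sodium ion in place of a proton. It's routine in MALDI, and seeing it in the synthetic standard shows that it doesn't come from your enzyme.

If your product matches the standard, sits 42 Da below the acetylated substrate and is absent without enzyme or NAD+, your Sirt1 is active and you can carry on. Should you want a cleaner spectrum for a figure, desalting with a C18 tip usually shrinks the adduct.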